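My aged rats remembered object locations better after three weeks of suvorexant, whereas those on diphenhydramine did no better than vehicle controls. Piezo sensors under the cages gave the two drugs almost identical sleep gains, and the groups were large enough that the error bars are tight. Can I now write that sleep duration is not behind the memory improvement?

You cannot yet, because tight error bars do not protect against an error that differs by drug. Diphenhydramine may leave rats awake but still and breathing regularly, which the sensors count as sleep. The suvorexant rats may really have slept more.

Record EEG/EMG in a subset under all three treatments, keeping your doses and dosing hour. Compare the drugs directly on total and NREM sleep, and require confidence intervals that exclude any substantial fraction of the gain. Without that confirmation, write that memory differed despite similar piezo estimates and that duration remains a candidate.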